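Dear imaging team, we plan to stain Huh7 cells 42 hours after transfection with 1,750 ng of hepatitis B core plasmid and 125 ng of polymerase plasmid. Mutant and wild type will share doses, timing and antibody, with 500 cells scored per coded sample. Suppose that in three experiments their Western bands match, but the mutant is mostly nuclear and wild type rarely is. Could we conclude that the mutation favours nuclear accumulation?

Most reviewers would ask whether the mutant is simply scarcer, since even wild-type core can be nuclear at low levels, but matching bands would answer that.

We also looked at the partner protein supplied from its own plasmid. Anything delivered in great surplus can override normal behaviour and blur distinctions between variants. Polymerase at generous ratios, such as 1:3 or 1:1, tends to retain core in the cytoplasm and make a nuclear mutant seem ordinary.

Your ratio, however, is 1:14, comfortably below the 1:5 starting guide for Huh7 cells, and strong phenotypes like the one you describe persist with or without helper. You also have your own matched wild-type baseline. Send the slides as planned, and if they come out that way, report that the mutation increases nuclear accumulation.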